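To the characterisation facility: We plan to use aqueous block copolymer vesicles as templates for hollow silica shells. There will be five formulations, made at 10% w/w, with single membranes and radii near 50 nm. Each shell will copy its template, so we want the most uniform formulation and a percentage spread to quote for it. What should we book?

Your choice rests on the width of a distribution, which is much harder to measure than its average. When an instrument pools a whole population and the large members supply most of the signal, quite different populations can give almost the same reading.

That is probably the trouble with our quickest service, dynamic light scattering (DLS), whose polydispersity index (PDI) comes from a slight bend in an intensity-weighted decay. Uneven vesicles mixed with small spheres can score as well as uniform ones, and you would then coat the wrong batch.

A PDI below 0.1 does not establish a narrow distribution, a batch at 0.13 can be tighter than one at 0.08, and √PDI is not the spread you should quote. Book DLS only as a screen, followed by transmission electron microscopy of every candidate to look for mixed shapes.

Then book small-angle X-ray scattering at about 1% w/w. We need to reach below q ≈ π/R, where R is the mid-membrane radius, so below about 0.06 nm⁻¹ for you. We will fit a vesicle model with separate Gaussian distributions for radius and membrane thickness, allowing for instrumental smearing. Among the batches whose images show only vesicles, choose the one with the lowest ratio of radius standard deviation to mean, and quote that percentage.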